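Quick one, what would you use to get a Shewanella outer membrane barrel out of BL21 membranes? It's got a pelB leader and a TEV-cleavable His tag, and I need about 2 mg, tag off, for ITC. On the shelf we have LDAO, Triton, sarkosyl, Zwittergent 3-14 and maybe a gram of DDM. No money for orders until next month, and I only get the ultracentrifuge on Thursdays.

I'd extract with LDAO and save the DDM for cleavage and ITC, since TEV often cuts poorly in LDAO and can be inactive in Zwittergent.

- Start with 4 to 6 litres. Pellet membranes on Thursday (100,000 g, 1 hour). Sarkosyl clears inner membrane but can leave some recombinant barrels insoluble, so extract two small portions, one untreated and one washed with 0.5% sarkosyl for 30 minutes and repelleted. Wash the rest only if recovery is good, since the columns can do the cleanup.
- Extract overnight at 4 °C in 1% LDAO, 20 mM Tris pH 8 and 150 mM NaCl, about 10 mL per litre of culture. An hour at 40,000 g will clarify it, and can replace Thursday's spins.
- Bind to nickel, exchange into 0.03% DDM over 20 column volumes and elute.
- Remove imidazole, cleave overnight with 1:20 TEV, repass over nickel and gel filter. Dissolve your ligand in that same buffer.

Keep every fraction for a gel. If sarkosyl strips your barrel, wash with 2% Triton instead. If LDAO extracts poorly, try 1% Zwittergent on untreated membranes.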